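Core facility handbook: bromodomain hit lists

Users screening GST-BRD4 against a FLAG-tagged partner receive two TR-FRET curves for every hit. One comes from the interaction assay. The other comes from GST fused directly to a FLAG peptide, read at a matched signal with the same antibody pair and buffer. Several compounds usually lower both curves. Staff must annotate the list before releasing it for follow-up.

1. Check what the control contains. Dual-tagged BRD4 could respond to real ligands, which would mean holding its hits for a tag-only test. GST-FLAG includes neither partner nor a close relative, so no such hold is needed.
2. Mark compounds that inhibit both assays at similar concentrations as rejected. They suppress the readout with no BRD4 present, which indicates interference.
3. Release compounds that spare GST-FLAG for binding tests on GST-free BRD4, because a clean control does not establish where they bind.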